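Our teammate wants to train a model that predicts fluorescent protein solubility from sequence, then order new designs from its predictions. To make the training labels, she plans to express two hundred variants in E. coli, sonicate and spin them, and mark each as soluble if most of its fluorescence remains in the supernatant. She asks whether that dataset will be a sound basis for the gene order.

The model will inherit any labeling errors. Bright variants can be predominantly insoluble, and those who run such preps find that sonication can make them look soluble, so her designs could favor aggregating proteins. Other labs' results are mixed, so she should first lyse split cultures of several variants and a soluble control with and without sonication, comparing supernatant fractions after identical spins and investigating gains by size-exclusion chromatography. I recommend provisional labels from B-PER detergent extraction alone by default, with the top variants confirmed by size exclusion before she orders genes.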